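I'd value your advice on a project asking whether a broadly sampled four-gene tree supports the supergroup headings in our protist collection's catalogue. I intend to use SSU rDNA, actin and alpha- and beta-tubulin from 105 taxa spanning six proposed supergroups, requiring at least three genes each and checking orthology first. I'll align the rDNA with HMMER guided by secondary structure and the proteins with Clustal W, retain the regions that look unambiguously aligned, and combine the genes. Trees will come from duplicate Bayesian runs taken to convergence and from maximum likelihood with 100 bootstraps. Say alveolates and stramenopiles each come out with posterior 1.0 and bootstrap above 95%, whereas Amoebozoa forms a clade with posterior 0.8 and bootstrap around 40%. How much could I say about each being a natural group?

Choosing alignment regions by eye could affect your support values, particularly through the rDNA. However, actin and the tubulins align with little ambiguity, and trimming would overturn a clade with over 95% bootstrap only if much of its signal lay in the borderline positions. That is unlikely for alveolates or stramenopiles. A different mask could make Amoebozoa appear or disappear, but its support already tells you it is fragile.

Shared rate or compositional biases can also produce strongly supported false clades. Here, though, both strong groups have independent structural evidence, namely cortical alveoli in alveolates and tripartite flagellar hairs in stramenopiles, so artefact is a poor explanation.

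You can say that your tree strongly supports alveolates and stramenopiles as natural groups, for the taxa sampled and assuming the root lies outside each. That doesn't establish any larger supergroup containing them, which needs support on its own branch. Describe Amoebozoa as recovered but without meaningful support, since a posterior of 0.8 and a bootstrap of 40% neither establish nor refute its monophyly. I would keep that catalogue heading, noting that these four genes leave it unconfirmed.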